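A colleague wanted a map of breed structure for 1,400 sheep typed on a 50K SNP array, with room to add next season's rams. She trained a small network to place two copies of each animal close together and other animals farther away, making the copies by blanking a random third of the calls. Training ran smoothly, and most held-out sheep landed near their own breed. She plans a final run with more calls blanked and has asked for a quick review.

Change the kind of corruption before rerunning. Blanking alone can leave several times the held-out error that allele flipping does, and blanking more is unlikely to help. Surviving calls remain exact, which may let the network recognize individual sheep without learning ancestry.

For each copy, draw a rate uniformly from 0 to 0.99 and alter markers with that probability: 0 and 2 become 1, while 1 becomes 0 or 2 equally often. Blank afterward as a supplement. The evidence is narrow, so compare both versions on held-out sheep across several seeds.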